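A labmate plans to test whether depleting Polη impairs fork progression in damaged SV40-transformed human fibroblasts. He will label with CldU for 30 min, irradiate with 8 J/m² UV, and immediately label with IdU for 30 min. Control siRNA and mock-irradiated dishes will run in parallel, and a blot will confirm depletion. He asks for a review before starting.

Add the IdU directly after irradiation, just as planned. Consecutive 30 min pulses with 8 J/m² between them are a workable UV schedule.

The timing would need changing if he were using illudin S. With that drug, PCNA-K164R cells of at least one SV40-transformed fibroblast line look nearly normal when labeled at once, and show significant shortening when labeled 3 h after washout. That is why illudin S experiments get a drug-free wait, and why an untried agent deserves a delayed label before any mutant is declared normal. His agent is UV, at a dose and on a schedule that already work without a pause.

He should have warm IdU medium ready and handle the mock dishes identically. On coded slides, he can measure adjoining CldU and IdU tracks and calculate their ratio for each fork. The comparison of interest is whether UV lowers that ratio more in Polη-depleted cells than in control cells, each relative to its mock, across independent repeats. The plan should go ahead unchanged.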